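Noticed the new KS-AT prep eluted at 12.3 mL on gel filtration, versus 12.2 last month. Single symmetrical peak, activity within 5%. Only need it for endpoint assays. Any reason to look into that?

No, a 0.1 mL shift is within normal variation between runs a month apart, and small differences in injection volume, buffer or the column bed can easily account for it. On a typical 24 mL column, a change between dimer and monomer would move the peak by a millilitre or more.

With a single symmetrical peak and activity within 5%, the prep is ready for your endpoint assays.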